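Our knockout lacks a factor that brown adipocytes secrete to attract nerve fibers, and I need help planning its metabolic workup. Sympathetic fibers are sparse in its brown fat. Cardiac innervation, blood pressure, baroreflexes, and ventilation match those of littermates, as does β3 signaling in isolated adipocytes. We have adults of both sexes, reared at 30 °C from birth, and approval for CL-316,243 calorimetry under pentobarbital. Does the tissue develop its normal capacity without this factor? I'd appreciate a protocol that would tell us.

Measure each mouse's rise in energy expenditure after CL against its own stable baseline, under pentobarbital as approved. That assay can understate capacity when sympathetic failure extends across the body, probably because the anesthetized animal cannot increase its oxygen supply. In that case you would record awake. Your mice have normal cardiac nerves, reflexes, and breathing, so you can take advantage of the quiet traces that anesthesia provides.

1. Leave the colony at 30 °C until the test day. This prevents controls from gaining an advantage through cold recruitment. Balance genotype and sex across runs.
2. Record body mass, induce anesthesia, and move each mouse to a calorimeter held at 33 °C. Watch its breathing throughout.
3. Wait for a flat trace and take its average as the baseline.
4. Deliver 1 mg/kg CL subcutaneously and keep recording until the response has plateaued. CL acts on the adipocytes themselves, so sparse fibers will not prevent stimulation.
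5. Choose a single window covering the plateau in both genotypes. Its mean minus baseline is the induced energy expenditure (EE).
6. Run the ANCOVA `induced EE ~ genotype * sex + body mass`, and estimate the knockout effect in each sex.
7. To tie the result to brown fat, digest fresh tissue from undosed littermates with collagenase. Read steady oxygen consumption before additions, then after CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM), in that order. Test the genotypes in parallel, repeat with the chambers exchanged, and present basal and basal-normalized rates.
8. Weigh the depots and blot for UCP1 and respiratory chain proteins, because normalized rates show responsiveness and leave total capacity open.

A lower induced EE accompanied by a tissue deficit would mean that the factor is needed to build normal capacity even in warmth. Similar results in both genotypes, with narrow confidence intervals, would suggest it is dispensable under these conditions.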